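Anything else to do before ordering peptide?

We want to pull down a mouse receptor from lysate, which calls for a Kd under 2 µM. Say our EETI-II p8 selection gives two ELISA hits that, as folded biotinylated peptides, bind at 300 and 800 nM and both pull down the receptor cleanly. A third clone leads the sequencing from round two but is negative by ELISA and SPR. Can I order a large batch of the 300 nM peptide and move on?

Yes, order it. Your peptide binds several times more tightly than the application requires, and it already does the job in the form you will use.

A clone like your third one deserves attention when you are choosing a parent for affinity maturation and all the confirmed hits are weak, at tens of micromolar or worse. In that position, discarding everything that fails ELISA and SPR can lose a faint binder capable of producing much better descendants. You would then test whether its phage recovery depends on the target and, if so, mature it next to your best hit.

You have no parent to choose. With 300 nM against a 2 µM requirement, and a clean pull-down, nothing you could learn about the third clone would change your order. Its place at the top of the read table takes nothing away from measurements made on the other peptides.

Have the 300 nM peptide made with the same folding procedure and biotin linker, keep the 800 nM one as a backup, and start your pull-downs.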